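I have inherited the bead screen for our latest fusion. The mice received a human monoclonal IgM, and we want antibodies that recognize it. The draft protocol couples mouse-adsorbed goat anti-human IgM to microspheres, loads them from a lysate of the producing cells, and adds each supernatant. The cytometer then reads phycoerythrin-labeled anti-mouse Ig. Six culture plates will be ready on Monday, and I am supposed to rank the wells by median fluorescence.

What could make a bead bright? Any mouse antibody stuck to it will do, including one held by the goat antibody itself. Human and mouse μ chains share epitopes, and adsorption on mouse Ig, which is mainly IgG, probably leaves the antibodies against them in place. My ranking could simply list the IgM secretors. Medium blanks would look fine, and adsorbing the reporter on human IgM would change nothing.

Above all, I need a second readout that cannot see IgM.

1. I will keep both reagents cross-adsorbed and try irrelevant mouse IgM and IgG, at supernatant levels, on loaded beads, unloaded beads and beads lacking capture antibody. IgM signal that needs only the capture antibody means cross-capture.
2. I will run every supernatant in parallel with fluorescent protein G. Those beads must carry F(ab')2 capture antibody, or protein G will light up the goat IgG. An Fcγ-specific anti-mouse reporter should also serve if it passes the same controls.
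3. Before trusting that readout, I will require irrelevant IgM to sit at background while a known mouse IgG against human IgM stays bright.
4. I will retain the original reporter for its better sensitivity across subclasses.
5. I will isotype the hits and rerun them on unloaded beads. Those needing lysate and showing with both reporters are IgG candidates. For those showing only with anti-mouse Ig, the isotype separates IgM from weakly detected IgG.
6. Any IgM worth pursuing goes onto directly coupled antigen, because real binders get cross-captured too.
7. I will confirm candidates on purified antigen and on cells with and without IgM, to exclude co-captured proteins.

The evidence for this artifact is slight and comes from plates. The same chemistry should apply to beads, but step 1 must settle it for each lot.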